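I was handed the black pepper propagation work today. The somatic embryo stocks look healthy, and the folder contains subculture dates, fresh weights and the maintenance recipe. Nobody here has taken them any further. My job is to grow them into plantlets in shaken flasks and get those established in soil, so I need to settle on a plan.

What I really need is a root that can cope with potting, and in pepper that depends largely on the conversion sugar. Carrying sucrose forward at 3% would give me reassuring plantlet counts, but also continued proliferation, glassy tissue and feeble taproots. I could add a charcoal rooting stage and still lose around half.

So I will leave the stocks on 1% sucrose, because 3% glucose would hold back multiplication, and convert in hormone-free liquid Schenk and Hildebrandt medium containing only glucose as its sugar, at 30 g/L. I will change the liquid after 15 days. At about a month, plantlets with stout taproots can go straight into sand and soil, bagged for 15 days. I expect very few deaths.

That expectation comes from one laboratory's controlled conditions, so I should check it here. I will carry at least three flasks on each sugar through hardening, noting root thickness, branching and glassiness. My deciding figure will be the fraction converted times the fraction surviving.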